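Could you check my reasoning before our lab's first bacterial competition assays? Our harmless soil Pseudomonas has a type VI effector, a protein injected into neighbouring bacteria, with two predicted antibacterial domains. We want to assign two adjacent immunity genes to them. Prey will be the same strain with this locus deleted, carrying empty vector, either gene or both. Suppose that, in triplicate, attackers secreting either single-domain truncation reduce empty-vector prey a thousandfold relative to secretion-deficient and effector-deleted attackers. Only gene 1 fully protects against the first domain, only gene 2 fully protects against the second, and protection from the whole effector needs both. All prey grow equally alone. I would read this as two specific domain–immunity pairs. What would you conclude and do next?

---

The proposed reading requires that prey loss comes from the delivered effector and that each rescue is specific to one domain.

Killing by another toxin, or by ordinary competition for nutrients, does not fit the controls. The thousandfold reduction is measured against both secretion-deficient and effector-deleted attackers, which ties it to the apparatus and to this effector. The prey, being otherwise the same strain, should also retain immunity to the attacker's other effectors. Unequal plasmid burden is a poor explanation because all prey grow equally alone, and because the same prey survives one domain while succumbing to the other.

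Truncation could have disrupted folding or delivery, which would matter if either construct were inactive. Both kill strongly, so that concern falls away. Truncation might instead have exposed an activity that the intact protein lacks, but protection against the whole effector needs both genes, as expected if both domains act in their natural context.

Plasmid expression might conceivably confer general resistance, for example by changing the envelope. Such resistance should extend to both domains. Here each gene fully protects against a different one, so each serves as a specificity control for the other, and its success against one domain shows that its failure against the other is not a lack of expression. Any partial cross-protection would be worth reporting without overturning the assignments.

None of these alternatives survives the stated pattern. If the results come out as described, they support with high confidence two specific functional pairs, with gene 1 protecting against the first domain and gene 2 against the second. They would not establish direct binding or the toxic mechanisms, but the assignment depends on neither.

The competitions should go ahead as designed, with no added controls, and that outcome should be written up as two domain–immunity pairs.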